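"Equal branches, so little competition" can be a false reading of a cut Arabidopsis stem. One bud may suppress the other for days, then stall for unknown reasons while the loser draws level. Final lengths conceal the contest.

"No precursor, so another pathway" can be equally false of browned bacteria. The pigment's building block, homogentisate, can be abundant as colour appears and gone later, probably oxidised. In both cases, waiting erases the informative state.

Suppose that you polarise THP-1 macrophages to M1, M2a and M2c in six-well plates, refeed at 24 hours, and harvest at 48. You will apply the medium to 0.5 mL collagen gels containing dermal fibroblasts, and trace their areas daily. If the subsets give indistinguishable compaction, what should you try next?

This schedule leaves the start of an induced response unsampled, and groups that differ briefly will seem identical. Like homogentisate, M1-derived TNF-α, IL-1β and IL-18 appear early. Refeeding removes them, so matching gels can mislead as matching branches do. Earlier collection is only half the remedy, because the polarising agents also influence compaction.

1. Collect 0–24 hour medium from at least three batches, centrifuge, and store at −80°C.
2. Measure those three cytokines, plus IL-8, MCP-1, TGF-β and IL-12.
3. Make agent-free recombinant cocktails at each subset's mean concentrations.
4. Incubate the polarising agents without cells for 24 hours.
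5. At matched serum, test plain medium, early medium, agents, cocktail, and cocktail plus agents.
6. Compare cocktails alone only if cocktail plus agents approximates early medium.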